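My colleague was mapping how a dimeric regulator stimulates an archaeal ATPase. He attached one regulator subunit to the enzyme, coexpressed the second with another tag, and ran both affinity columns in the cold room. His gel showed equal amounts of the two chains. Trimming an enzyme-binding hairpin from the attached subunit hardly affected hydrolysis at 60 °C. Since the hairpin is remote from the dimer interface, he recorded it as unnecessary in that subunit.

That entry is premature. The gel describes what was captured in the cold. Enzyme contacts can stabilize the entire assembly, so even this remote deletion could let the unattached subunit escape and form wild-type dimers, which may supply the missing stimulation.

He should analyze each construct by size exclusion with multiangle light scattering in reaction buffer at 60 °C, looking for free dimers and larger assemblies. His conclusion stands only if the trimmed complex itself remains a single species of the predicted mass. If it separates, he has measured a mixture's activity.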